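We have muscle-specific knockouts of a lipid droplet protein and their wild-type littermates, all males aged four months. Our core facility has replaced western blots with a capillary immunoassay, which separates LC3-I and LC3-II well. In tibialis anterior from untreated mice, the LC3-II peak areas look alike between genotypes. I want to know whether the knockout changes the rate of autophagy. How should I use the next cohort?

Most people would first run more untreated muscles. However, peak area, like band intensity, reflects both formation and clearance, so matching peaks can conceal different rates.

Restrict clearance with intraperitoneal colchicine, 0.4 mg/kg at 0 and 24 hours, and collect muscle at 48 hours. This usually raises LC3-II with chow available. Laboratories differ on this, so begin with fed wild types given drug or vehicle, and size the cohort from their variance.

If the peak clearly grows, treat both genotypes that way. Run them together within the assay's linear range, normalize to a loading control, and subtract each genotype's vehicle mean from its colchicine mean. Test the genotype-by-colchicine interaction.

If it does not grow, basal flux is unresolved. Leave the dose alone, since 0.6 mg/kg can kill. Add drug and vehicle groups fasted during treatment, as you also would to study induced flux. Get explicit approval, provide water, monitor closely, and pilot the shortest fast that gives accumulation. Differences in those groups apply only to induced flux.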